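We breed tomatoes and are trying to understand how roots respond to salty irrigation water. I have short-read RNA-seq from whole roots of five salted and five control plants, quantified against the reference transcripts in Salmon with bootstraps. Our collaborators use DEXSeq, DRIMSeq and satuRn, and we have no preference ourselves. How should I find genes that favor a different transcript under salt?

Lead with diffSplice in edgeR 4.6 or above. At five plants per treatment it offers good false discovery control and much more sensitivity than satuRn, which becomes more useful at around ten.

First run catchSalmon on your folders and compute `catch$counts / catch$annotation$Overdispersion`. This discounts transcripts whose reads are hard to assign, whose variance would otherwise be inflated. Place the result and gene identifiers in a DGEList, apply filterByExpr and normLibSizes, and fit with glmQLFit. Pass the identifiers and salt coefficient to diffSplice, then rank genes in topSplice by Simes or F-test.

Send your collaborators two clearly labeled files. The divided counts, which would also suit limma, are for gene-level DEXSeq, where raw counts can give several times the nominal false discovery rate. The undivided estimates are for satuRn, because dividing lets more false positives into its top results. Neither file makes DRIMSeq reliable.

These recommendations derive from simulated mouse data without unannotated transcripts, and outside results vary. For tomato, confirm that division tightens the dispersion trend and that the F-test P-value histogram is flat away from zero.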